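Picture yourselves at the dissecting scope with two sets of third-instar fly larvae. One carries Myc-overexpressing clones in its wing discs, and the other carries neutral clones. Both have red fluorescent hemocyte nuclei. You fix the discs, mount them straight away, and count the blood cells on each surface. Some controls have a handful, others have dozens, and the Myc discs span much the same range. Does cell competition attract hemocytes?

You can't tell yet. Hemocytes stick loosely to any disc, swamping the recruits, which seem to grip harder. Washing selects between them, so titrate it. Mount controls and known recruiting discs after zero to five gently rotated 10-minute washes. Pick the point, usually three or four, where controls are consistently low and recruiting discs still hold cells. Keep that protocol for fresh samples, and report wash-resistant hemocytes. Yes, controls lose more. That is your signal! Wash roughly, though, and you strip both. Results differ between labs, so test this on your own discs.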